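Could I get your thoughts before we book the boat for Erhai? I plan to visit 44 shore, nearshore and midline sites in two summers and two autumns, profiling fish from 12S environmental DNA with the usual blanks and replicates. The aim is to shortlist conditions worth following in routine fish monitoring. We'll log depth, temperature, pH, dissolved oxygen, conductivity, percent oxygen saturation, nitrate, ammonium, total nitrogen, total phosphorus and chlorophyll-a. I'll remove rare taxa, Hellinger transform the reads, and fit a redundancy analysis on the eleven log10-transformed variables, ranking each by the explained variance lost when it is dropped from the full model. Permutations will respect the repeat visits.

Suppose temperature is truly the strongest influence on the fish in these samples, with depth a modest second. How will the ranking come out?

Dropping a variable from the full model measures only what the other ten cannot replace, so the thing to check is whether they can reconstruct temperature. Percent saturation is dissolved oxygen divided by oxygen solubility, and in a freshwater lake at one altitude, solubility depends almost entirely on temperature. After your transformation, log oxygen minus log saturation is log solubility plus a constant, which is nearly linear in log temperature over a summer to autumn range.

The two oxygen columns therefore act together as a thermometer. Sensor noise will hardly break that link, because the probe calculates one from the other using its own temperature reading. Dropping temperature will lose almost no explained variance, and the same holds for either oxygen measure. Restricted permutations don't change this. Depth may overlap with nutrients and chlorophyll, but is unlikely to be replaced so completely.

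Depth will probably rank first, with temperature near the bottom alongside both oxygen measures, so your shortlist would omit the strongest influence. You can keep the fieldwork as planned, but fit only one oxygen measure, check variance inflation factors, and report each variable's explained variance alone beside its unique contribution.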